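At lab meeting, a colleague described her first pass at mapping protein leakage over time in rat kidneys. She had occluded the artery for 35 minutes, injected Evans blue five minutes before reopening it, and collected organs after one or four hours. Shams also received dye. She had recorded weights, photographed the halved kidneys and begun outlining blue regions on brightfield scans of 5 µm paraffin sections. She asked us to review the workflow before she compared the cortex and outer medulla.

Outlining the blue is what almost anyone would do after seeing such kidneys, but on these scans it mainly traces blood. Dye that has left the circulation can escape detection in a thin paraffin section, however dark the organ was. Her time course could therefore describe vascular congestion while overlooking most of the leak. We recommended rebuilding it around an albumin immunostain.

She should first recut the blocks, reserving one unstained neighbor for every section to be stained. Following retrieval and a peroxidase quench, a suitable starting point is 1:1000 rabbit monoclonal anti-albumin in 10% goat serum, left overnight at 4 °C. The next day's steps are 1:400 peroxidase-conjugated secondary for 50 minutes, a five-minute diaminobenzidine (DAB) development and a one-minute hematoxylin counterstain. Retrieval and dilution are right when shams have only pale signal in vessels and tiny tubular droplets. Injured sections must also be run with the primary omitted and with DAB alone, as heme in casts and packed red cells produces its own brown deposit.

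Next, she should express tubules with brown lumens or diffuse cytoplasmic signal as a percentage of those inspected, separately for each time and zone. The corticomedullary boundary deserves its own category, because staining there can be extensive early. Blood vessels and reabsorption droplets do not count. She should check the results against cut-surface color and 100 × kidney weight / body weight.

Finally, the reserved sections will give her a reperfusion map. Dyed red cells came in after the artery reopened, and undyed ones were there beforehand. Dilated vessels crowded with dyed cells suggest trapping. Glomeruli and capillaries without dye suggest failed reflow, leaving their integrity unknown.

The dye's poor visibility has little formal documentation, so she should overlay a few original outlines on the albumin images to judge it herself. Each stain shows where albumin lay at harvest, without establishing its arrival time or route.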